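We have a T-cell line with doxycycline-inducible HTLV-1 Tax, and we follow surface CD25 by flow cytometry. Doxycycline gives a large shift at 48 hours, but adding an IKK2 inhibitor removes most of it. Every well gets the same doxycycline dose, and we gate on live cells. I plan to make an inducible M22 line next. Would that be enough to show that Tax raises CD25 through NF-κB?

I would first compare CD25 at matched Tax protein. Tax stability in T cells can depend on NF-κB, so equal doxycycline, or even equal Tax mRNA, does not guarantee equal protein. M22 can be short-lived too, and could agree with your inhibitor for that reason alone.

Split each harvest between the cytometer and a quantitative Tax western with unsaturated bands. The evidence is limited to a few lines and is inconsistent across labs, so this tells you whether yours is affected.

If the inhibitor lowers Tax, step down doxycycline in uninhibited wells and plot CD25 fold change against measured Tax. Find the expected fold change at the inhibited sample's Tax level, then compute (observed − 1)/(expected − 1). A result around one means reduced Tax could explain the lost shift. A result far below one argues that NF-κB also acts downstream. If so little Tax barely induces CD25 anyway, the comparison cannot decide. In that case, add inhibitor briefly after Tax has accumulated and ask whether nascent IL2RA RNA, which encodes CD25, drops before Tax does.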